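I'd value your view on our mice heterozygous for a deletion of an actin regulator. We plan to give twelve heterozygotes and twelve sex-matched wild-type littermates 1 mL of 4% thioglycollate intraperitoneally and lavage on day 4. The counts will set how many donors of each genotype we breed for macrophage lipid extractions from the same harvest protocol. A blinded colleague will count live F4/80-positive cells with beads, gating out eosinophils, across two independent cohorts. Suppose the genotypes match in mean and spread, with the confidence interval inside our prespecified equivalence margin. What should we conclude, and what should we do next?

A lavage recovers only some of the macrophages that thioglycollate elicits. Others stick to the peritoneal lining, collect in the omentum, leave for draining lymph nodes or die. An actin regulator could plausibly affect any of these fates, so matching counts might conceal, for example, weaker recruitment offset by easier detachment. That would undermine a claim that migration is normal. It does not threaten your breeding calculation, because cells left in the mouse during this experiment should also be left there during the production harvests.

Once in the tube, the cells could be lost to clumping or adhesion, or be miscounted. Beads give you absolute numbers, the viability gate removes dead cells, and excluding eosinophils deals with the main F4/80-positive impostor in this exudate. Handling losses should recur under the same protocol, so they are already reflected in your yield. An unusually good batch of mice or a hopeful operator is also an unlikely explanation, given littermate controls, blinding and two independent cohorts. With the interval inside a prespecified margin, you have positive evidence of equivalence, although twelve mice per group estimate spread less precisely than the mean.

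At extraction, equal numbers of cells could yield different amounts or kinds of lipid, particularly as these macrophages have been ingesting broth components and dying neutrophils. I cannot predict that from the counts, but it is a question for the lipid measurements themselves, and nothing you describe suggests a shortfall large enough to alter donor numbers.

I would conclude that the two genotypes give equivalent recoverable yields of live macrophages on day 4 under this protocol. Go ahead and breed equal numbers of donors, calculating the total from the cells your extractions require and the observed mean and variation per mouse. No further experiment is needed first.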